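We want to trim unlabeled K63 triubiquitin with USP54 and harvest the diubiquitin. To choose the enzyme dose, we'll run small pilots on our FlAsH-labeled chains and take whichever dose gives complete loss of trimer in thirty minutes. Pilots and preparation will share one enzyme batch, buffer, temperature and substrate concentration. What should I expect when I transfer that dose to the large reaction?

People usually fear that conditions will drift on scaling up, but you are holding the batch, buffer, temperature and concentration constant.

What does change is the tracer, which is present during calibration and absent afterwards. If a tracer hinders a catalyst, titration quietly makes up the difference, and the dose is excessive once the tracer is gone.

FlAsH hinders USP54, possibly through its affinity for thiols. Expect the unlabeled reaction to outrun the pilot, by an amount that can't be predicted. You would waste enzyme, and might lose some diubiquitin, which is also cut, although more slowly.

Don't set the dose with FlAsH chains. Start with 3 µM unlabeled trimer and 300 nM USP54, sample over an hour, and read the gel by Coomassie. If you want a fluorescent pilot, put a single C-terminal cysteine on the proximal ubiquitin, label with 1.1 equivalents of TAMRA–maleimide, quench, and remove the excess. Confirm that this substrate keeps pace with unlabeled chains before using it to optimize the dose.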